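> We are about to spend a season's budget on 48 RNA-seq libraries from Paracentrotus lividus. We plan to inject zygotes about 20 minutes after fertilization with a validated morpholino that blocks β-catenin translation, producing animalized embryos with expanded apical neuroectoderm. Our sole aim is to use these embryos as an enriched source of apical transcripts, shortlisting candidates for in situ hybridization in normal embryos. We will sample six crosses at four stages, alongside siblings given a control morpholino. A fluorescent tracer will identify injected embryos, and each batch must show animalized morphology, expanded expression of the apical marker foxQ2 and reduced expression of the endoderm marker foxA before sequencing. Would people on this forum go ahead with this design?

The design uses a perturbed embryo as a substitute for dissected apical tissue. This works if the knockdown takes effect in time, the expanded territory resembles the normal one, and misleading candidates can be recognised afterwards.

Timing is the first possible weakness. A translation blocker leaves maternal β-catenin protein intact, so injection after fertilization could in principle come too late. However, this morpholino is validated to animalize embryos, and every batch must show the morphology, expanded foxQ2 and reduced foxA. An ineffective knockdown would be rejected before any library was paid for, while the tracer deals with missed injections.

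Tissue identity is the next question. It is established sea urchin biology that vegetal β-catenin signalling both specifies endomesoderm and initiates the restriction of apical neuroectoderm to the animal pole. Blocking it should therefore enlarge a real developmental territory. It also disrupts Nodal and BMP patterning, so apical genes that depend on those signals may be missed. That would matter for a complete catalogue, but a shortlist can tolerate omissions.

Some transcripts will rise because other tissues are absent, and others may reflect delay or morpholino side effects. The change in tissue proportions would confound a claim about direct regulation, but here it is the intended enrichment. Stress or off-target transcripts could waste some probes, yet they would not become false conclusions, because localisation will be decided by in situ hybridization in normal embryos. A rescue or second morpholino would add little to that test.

Replication also appears sound. Six crosses, four stages and two treatments account for the 48 libraries, and sibling controls allow treatment to be separated from differences between families. The control morpholino covers the injection itself, and sampling several stages improves the chance of catching both early regulators and later differentiation genes.

None of these objections undermines the stated aim, and the experiment is very likely to yield a useful set of apical candidates. It should go ahead as designed.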